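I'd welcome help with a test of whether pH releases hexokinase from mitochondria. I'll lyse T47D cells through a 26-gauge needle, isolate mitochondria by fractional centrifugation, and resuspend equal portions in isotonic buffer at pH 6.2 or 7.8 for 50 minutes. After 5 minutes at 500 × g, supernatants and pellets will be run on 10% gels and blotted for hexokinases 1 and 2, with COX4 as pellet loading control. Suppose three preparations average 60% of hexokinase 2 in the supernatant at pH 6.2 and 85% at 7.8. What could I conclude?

You couldn't yet conclude that alkaline pH releases hexokinase 2. Five minutes at 500 × g pellets nuclei and large clumps but leaves most mitochondria suspended, so your supernatant contains both bound and free enzyme. Mitochondria clumping more at pH 6.2 could produce the whole difference between 60% and 85% without any change in binding. Using COX4 only as a pellet loading control won't reveal how many mitochondria stayed in the supernatant.

Spin at about 10,000–12,000 × g for 10–15 minutes, then blot equivalent proportions of both fractions for hexokinase and COX4. More hexokinase 2 in a COX4-free supernatant at pH 7.8 would support release.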